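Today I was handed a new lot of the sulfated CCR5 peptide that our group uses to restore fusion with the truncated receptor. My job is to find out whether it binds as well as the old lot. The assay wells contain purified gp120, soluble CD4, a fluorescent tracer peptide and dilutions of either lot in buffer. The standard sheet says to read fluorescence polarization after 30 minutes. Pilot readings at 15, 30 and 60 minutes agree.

Does this peptide need a long head start? It does when I want maximal fusion rescue, because truncated CCR5 seems to engage slowly and only after peptide binds. That calls for peptide throughout two hours near 27°C, followed by warming. My wells contain no truncated receptor and no cells, however. I am measuring only the fast binding step, and the signal is already steady. I will keep the 30-minute read, fit both competition curves, and compare the concentrations that displace half the tracer.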